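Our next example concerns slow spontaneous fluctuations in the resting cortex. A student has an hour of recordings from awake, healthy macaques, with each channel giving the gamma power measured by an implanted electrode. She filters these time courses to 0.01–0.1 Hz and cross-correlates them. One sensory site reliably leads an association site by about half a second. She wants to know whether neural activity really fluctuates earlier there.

Recall when such a lead misleads us. In BOLD imaging, unequal local hemodynamic response times can make simultaneous events look sequential, even within networks and after global signal removal. Evidence on that is mixed, so with BOLD you would check using synchronous stimulation. But she recorded with electrodes. No vascular response stands between the neurons and her measurement, so she needs no hemodynamic correction. She should proceed as usual: filter the channels identically, take the shift that maximizes their correlation, and confirm it across recording segments. She can then report that sensory activity leads.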